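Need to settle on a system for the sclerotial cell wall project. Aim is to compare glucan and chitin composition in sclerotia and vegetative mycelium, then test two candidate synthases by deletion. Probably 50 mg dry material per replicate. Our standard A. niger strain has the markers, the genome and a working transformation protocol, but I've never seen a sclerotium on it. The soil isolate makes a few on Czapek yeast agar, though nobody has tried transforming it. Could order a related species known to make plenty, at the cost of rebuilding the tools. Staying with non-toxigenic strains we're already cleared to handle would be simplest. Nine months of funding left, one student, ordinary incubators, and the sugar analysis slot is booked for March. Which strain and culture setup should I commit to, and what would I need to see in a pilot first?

I'd back your standard strain on malt extract agar with 1% (v/v) Triton X-100, subject to a six-week pilot. The detergent can induce sclerotia within a week in laboratory A. niger that otherwise makes none, so you keep your tools. Induction fails on Aspergillus minimal and complete media.

1. Spread 25 to 100 conidia per 9 cm plate, five plates each with and without Triton, unsealed and dark at 30 °C. Check colony margins on days 6 and 14. Strains vary, so also try both your strains on oatmeal agar and Czapek yeast agar with and without autoclaved raisins, at 25 and 30 °C for two to three weeks.
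2. Pick, wash, freeze-dry and weigh the sclerotia. I'd want at least 5 mg per plate in two independent batches, so ten plates supply a replicate.
3. Grow mycelium on cellophane over the same medium, harvesting before sporulation. Include detergent-free mycelium, since Triton might alter the wall. Trial wall preparation on both tissues, and ask whether the 50 mg means biomass or purified wall.
4. Check that your transformation host also responds, then start the deletions.

If only the soil isolate yields enough, confirm its identity by calmodulin sequencing and check it is cleared, since some black aspergilli make ochratoxin or fumonisins. Test hygromycin sensitivity and your transformation protocol, with Cas9 or split markers. If it won't transform, use it for composition and delete in your standard strain, testing only mycelial function. If neither yields, order a sclerotial, non-toxigenic A. tubingensis, starting the paperwork now.

Bank four wild-type replicates by February, so March doesn't depend on mutants that may make no sclerotia.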